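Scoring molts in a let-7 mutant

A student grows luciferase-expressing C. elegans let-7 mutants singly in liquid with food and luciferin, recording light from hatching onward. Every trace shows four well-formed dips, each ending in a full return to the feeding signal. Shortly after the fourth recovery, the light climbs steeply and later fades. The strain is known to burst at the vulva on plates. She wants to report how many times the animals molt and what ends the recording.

Begin by locating the rise relative to the dips. A molt lowers the signal because the animal stops swallowing luciferin. When a steep rise appears where a dip was due, it can mark a molt in which the pharyngeal cuticle failed to shed. That possibility calls for inspecting the heads of animals from the wells, since the defect may be absent on agar.

Here the fourth dip is complete, and the rise comes shortly afterward, before another molt would be due. No dip has been replaced. The usual reading of vulval bursting fits, and scoring can go ahead normally.

1. Mark the start and end of each dip, and classify these traces as having a rise after a completed molt.

2. Number the molts in the order they occur in each animal. Mutant stages can be prolonged, so wild-type clock times are unreliable labels.

3. Record the onset of the rise as the presumed time of bursting. For routine documentation, stop a run after the event, recover animals with their well identities, and photograph any tissue extruded through the vulva using differential interference contrast optics.

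4. Report four completed molts, with no sign of an additional attempt during the recording. State the medium, food and temperature.

5. Describe four as a minimum for the molting program. An animal that bursts cannot show whether it would have molted again.

6. To look for later molts, repeat the recording with cdk-1 RNAi to block vulva formation, alongside an empty-vector control. Count any further dips in the animals that remain intact. This treatment can uncover additional molts in let-7 mutants.

For the present data, the student should write that the animals completed four molts and then showed a signal increase consistent with their known vulval bursting.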